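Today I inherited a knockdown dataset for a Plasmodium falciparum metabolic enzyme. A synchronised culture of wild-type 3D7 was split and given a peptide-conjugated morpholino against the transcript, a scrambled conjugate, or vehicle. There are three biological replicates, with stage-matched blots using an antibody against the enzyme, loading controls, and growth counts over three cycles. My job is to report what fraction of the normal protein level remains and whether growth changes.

A knockdown percentage describes loss from normal only when the reference culture expresses the gene normally. That becomes doubtful when the locus has been edited to make it controllable. An HA-glmS insertion, for instance, can move expression before glucosamine is added, so a large drop may end close to the wild-type level. Such a line has to be compared with its parent using an assay that detects both.

These cultures, though, all came from one flask of wild-type 3D7. Nothing was inserted, and the antibody recognises the enzyme itself. My controls already are the unmodified parasite, so the ordinary comparison answers the question.

I will normalise each band to its loading control, then divide the targeting morpholino's value by the scrambled control's within each replicate. The vehicle arm will show whether the conjugate alone affects abundance or growth. Provided it does not, that ratio is the fraction of normal protein remaining. I will report it with its uncertainty and compare growth across the same arms.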